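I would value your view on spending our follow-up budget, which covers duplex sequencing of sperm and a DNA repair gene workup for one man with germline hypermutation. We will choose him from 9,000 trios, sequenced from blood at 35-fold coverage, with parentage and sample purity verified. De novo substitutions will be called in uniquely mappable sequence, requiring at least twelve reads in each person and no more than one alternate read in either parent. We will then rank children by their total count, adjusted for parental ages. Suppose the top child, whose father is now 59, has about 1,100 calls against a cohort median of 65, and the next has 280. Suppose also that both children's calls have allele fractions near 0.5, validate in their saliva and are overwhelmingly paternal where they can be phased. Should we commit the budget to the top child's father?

The variants are very probably real in both children. Validation in saliva and allele fractions near 0.5 argue strongly against sequencing errors or a clone in the child's blood. Verified parentage and purity exclude the obvious sample problems, and paternal age, which adds roughly one or two mutations a year, cannot explain a thousand extra calls.

But are those variants new? Your evidence is that they are missing from the parents' blood, and blood need not match the germline. A blood cell clone can lose one copy of a chromosome segment, or replace it with the other copy, and such clones become more common with age. If one dominates this father's blood, variants on the lost copy could appear in one read or none while remaining in half his sperm. Replacement would leave read depth normal, and even a deletion would often pass your twelve-read threshold. The clone is his own, so purity checks could miss it.

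A child inheriting that segment would then have ordinary inherited variants called as de novo. They would be heterozygous, present in saliva and paternal, just as you describe. People carry hundreds of heterozygous sites per megabase, so one segment could supply the whole excess. Such a dominant clone is rare, but taking the most extreme of 9,000 families selects for rare things. You could spend everything sequencing normal sperm and searching for a repair defect that does not exist.

Your existing data can separate these explanations. True hypermutation should scatter mostly novel variants across the genome. Loss in the father's blood should concentrate them in one region, where many will be known population variants and his heterozygosity will have collapsed.

I would not commit yet. Plot both children's calls by position against their fathers' allele balance, then fund the higher-ranked father whose child's excess is genome-wide. I suspect that will be the second, since 280 is a more plausible degree of hypermutation, but I would let the plot decide.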